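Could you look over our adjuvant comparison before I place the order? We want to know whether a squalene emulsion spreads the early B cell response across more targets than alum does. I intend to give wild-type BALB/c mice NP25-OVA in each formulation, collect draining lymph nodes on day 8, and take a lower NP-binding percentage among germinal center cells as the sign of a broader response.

Change the antigen order first. NP25-OVA favors hapten binders so heavily that a real shift in competition could barely move your percentage. Get several lighter conjugates spanning roughly 3 to 9 NP per OVA, and stain for OVA binding as well as NP. Because your strain and route may move the switch, pilot with alum and select two with opposite winners and visible runners-up. Test both in each adjuvant, dividing the alum winner's frequency by the runner-up's in every mouse. An emulsion that evens out competition should reduce both ratios.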